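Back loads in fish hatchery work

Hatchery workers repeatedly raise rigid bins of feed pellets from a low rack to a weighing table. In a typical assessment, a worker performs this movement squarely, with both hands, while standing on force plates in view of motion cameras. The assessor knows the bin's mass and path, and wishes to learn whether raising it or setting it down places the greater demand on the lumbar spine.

Assigning half the bin's weight and inertial force to each hand works well while the bin is clear of both surfaces. Near either end, however, the rack or table bears part of the load. Calculated spinal peaks then tend to fall too close to the endpoints and may be overstated by up to about a quarter. The two ends need not be equally affected, so their ranking can change and no fixed correction applies.

Define the handling phase from the bin's vertical path and divide it into quarters. Read separate peaks from the first and fourth. Next, examine the vertical pelvis residual, the nonphysical force that reconciles the model with the force plates. Its peak and RMS should each be below 5% of the corresponding value for net external force. Give priority to the peak, because a whole-phase summary can mask a short failure.

Where the residual spikes, withhold the ranking until instrumented handles supply the actual hand loads. Values from the middle half are more dependable but cannot stand in for the task maximum. The evidence is limited and varies between laboratories, so assessors should verify the effect locally.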